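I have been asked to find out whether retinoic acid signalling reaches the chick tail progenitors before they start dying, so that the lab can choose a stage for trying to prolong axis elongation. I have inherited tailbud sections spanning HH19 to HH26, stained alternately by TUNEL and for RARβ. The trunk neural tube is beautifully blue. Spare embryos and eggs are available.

My timeline depends on detecting when signalling starts. RARβ stays faint in the late tailbud even during signalling, so I could wrongly conclude that death comes first. That blue trunk says nothing about sensitivity in the tail.

I will stain a fresh series for Crabp2, a target with different response elements. I will also culture HH19-22 tailbuds for 24 hours with RAR and RXR antagonists (5 µM) or vehicle, developing the stains together. If blockade lowers Crabp2 in the progenitors, I can align its onset with TUNEL and choose our stage.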